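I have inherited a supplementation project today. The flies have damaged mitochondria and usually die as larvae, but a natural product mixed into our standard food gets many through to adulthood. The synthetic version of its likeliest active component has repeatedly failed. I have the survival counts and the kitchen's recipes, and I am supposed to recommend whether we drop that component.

I should read those recipes for nipagin, including the agar. It can harm mitochondria, and a mildly toxic synthetic preparation might add enough stress to cancel its own benefit. The natural product's success does not exclude that.

I will rear mutants and healthy flies with and without nipagin, giving each no supplement, the component or the natural product at unchanged doses. I need fresh replicate plates and notes on microbial growth. If the component's survival advantage over matched unsupplemented mutants grows without nipagin, that indicates masking. The evidence rests on one mutant, but checking is cheap.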